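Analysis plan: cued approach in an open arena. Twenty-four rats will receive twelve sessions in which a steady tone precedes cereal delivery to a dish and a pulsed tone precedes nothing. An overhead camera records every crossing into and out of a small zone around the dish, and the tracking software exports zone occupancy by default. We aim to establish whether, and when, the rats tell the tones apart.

Score every trial three ways: zone entries, percentage occupancy, and tone duration minus arrival latency, with zeros for no approach. Identically trained rats may linger, revisit or just arrive sooner, and can switch with training, so occupancy alone misses learning.

Within each rat, we will z-score each measure across both tones and all sessions, then fit that rat's own principal component analysis without tone labels. First component scores, oriented toward approach, will be averaged by tone and session for a repeated-measures ANOVA. We will report all three raw measures alongside them.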